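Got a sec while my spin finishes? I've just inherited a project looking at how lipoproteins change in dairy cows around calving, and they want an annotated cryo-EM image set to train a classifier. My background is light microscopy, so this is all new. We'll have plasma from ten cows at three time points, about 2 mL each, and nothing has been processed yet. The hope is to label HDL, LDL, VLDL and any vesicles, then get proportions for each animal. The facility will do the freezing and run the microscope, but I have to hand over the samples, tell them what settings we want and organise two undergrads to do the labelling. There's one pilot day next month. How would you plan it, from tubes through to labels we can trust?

Use the pilot to test whether those classes are distinguishable. Cow plasma is dominated by HDL, has little VLDL, and its large HDL overlaps LDL, so I'd label by appearance and size.

- Collect EDTA plasma at a consistent time relative to feeding. Spin twice at 2,500 g for 15 minutes and store 0.5 mL aliquots at −80 °C, comparing fresh with thawed in the pilot.
- Run spare plasma over Superose 6 to reduce albumin. A 100 kDa spin filter alone will probably leave enough protein to obscure LDL and HDL, and early fractions from a 35 nm vesicle column are depleted of both. Hand over vesicle/VLDL, LDL-sized and HDL pools in PBS, each at two concentrations, concentrating the earliest pool.
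- Request 1 to 1.5 Å per pixel, 2 to 3 µm underfocus, 40 to 50 electrons per square ångström and about 100 images per good grid, plus lower magnification views for vesicles.
- Have both students outline the same 50 images in CVAT, blind to cow and date, as bilayer vesicle, filled particle, contamination or uncertain. Settle disagreements in a picture guide, aim for 90% agreement, then keep double-labelling a fifth.
- Split training and test data by cow so the classifier can't learn individuals.

Fractionation and freezing distort counts, so take per-animal lipoprotein proportions from column cholesterol profiles, checking peak identities with apoA-I and apoB gels, and use the images for size and shape. If HDL is too faint to label, use negative stain for that pool.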